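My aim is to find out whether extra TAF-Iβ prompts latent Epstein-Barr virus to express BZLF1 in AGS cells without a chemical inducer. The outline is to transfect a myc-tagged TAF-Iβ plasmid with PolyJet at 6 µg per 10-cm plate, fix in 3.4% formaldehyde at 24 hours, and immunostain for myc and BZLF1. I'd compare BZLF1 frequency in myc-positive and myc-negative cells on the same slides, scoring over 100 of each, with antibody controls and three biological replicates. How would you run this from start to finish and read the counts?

I first wonder whether transfection itself could induce BZLF1, since EBV responds to cell stress. Myc-negative neighbours share the PolyJet exposure, and many take up DNA without expressing detectably, so they cover much of that concern. The short myc tag has no Myc activity. What remains is the burden of expression, which would have to multiply reactivation severalfold to mimic a strong result. That seems unlikely in healthy cells at 24 hours with this ordinary DNA dose, though it could explain a small excess. An unrelated myc-tagged nuclear protein would measure it.

I also consider the counts. If spontaneous reactivation is roughly a few percent, 100 cells will reveal a rise to 20%, but not a doubling, so I'd score several hundred where possible.

I'd seed EBV-positive AGS cells on coverslips, transfect at about 70% confluence with 6 µg DNA and roughly 18 µL PolyJet, and refresh the medium after 5 to 12 hours. At 24 hours I'd fix for 15 minutes, permeabilise with 0.1% Triton X-100, block, and apply primaries from different species, followed by cross-adsorbed secondaries and DAPI. Single stains would check bleed-through. I'd choose fields by DAPI and score intact nuclei using fixed thresholds.

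The design should answer your question. I'd compare the BZLF1-positive percentages of myc-positive and myc-negative cells within each replicate. A consistent severalfold excess, absent with the unrelated protein, means extra TAF-Iβ promotes BZLF1 expression without an inducer, though it doesn't establish complete lytic replication. Similar percentages mean no detectable effect at 24 hours.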